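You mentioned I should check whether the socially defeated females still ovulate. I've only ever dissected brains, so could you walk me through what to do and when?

The most direct check is to count eggs in the oviducts on the morning of estrus. Practise on a few spare females first.

1. Smear defeated and control mice daily for two weeks. Mostly round, nucleated cells indicate proestrus.
2. Euthanize the morning after proestrus, about two to four hours after lights on, when the smear should be cornified.
3. Open the abdomen and follow each uterine horn up to the ovary, just below the kidney. The oviduct is the tiny coil between horn and ovary.
4. Holding only the uterus, cut out the ovary, oviduct and horn tip together, and place them in M2 medium or PBS.
5. Under a dissecting scope lit from below, find the ampulla, a clear bulge in the coil. Tear it with a fine needle to release the eggs in their cloud of cumulus cells.
6. Add hyaluronidase to about 0.3 mg/ml for a minute or two, then count. Expect roughly 6 to 12 eggs per mouse, depending on strain.
7. If the ampulla is flat or empty, tease open the whole oviduct and record egg number and position. Eggs move on with time, so an occasional stressed mouse may have them further down. This suggests early ovulation, though confirming that takes an earlier collection in other mice. Score "no ovulation detected" only when both oviducts are empty throughout.

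Fix the ovaries in 4% paraformaldehyde as a backup, since fresh corpora lutea in sections show ovulation even if you lose the eggs. Empty controls point to timing or technique. If a female never reaches proestrus, collect her alongside a control and rely on histology, which is also the better choice if your brain collection date is fixed.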